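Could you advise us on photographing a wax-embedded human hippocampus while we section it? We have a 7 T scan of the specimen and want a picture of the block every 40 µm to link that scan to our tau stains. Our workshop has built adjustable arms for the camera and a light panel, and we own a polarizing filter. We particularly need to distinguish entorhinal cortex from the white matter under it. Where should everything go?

Head-on pictures include tissue beneath the wax, so put the camera and panel on opposite sides, about 57° from normal (Brewster's angle), with the filter passing s-polarized light. Expect mostly knife marks at first. Now make the crucial adjustment: raise only the panel a few degrees, pointing it down at the block, with the filter still on. The best offset is not established, so compare several on one face. Take the clearest anatomy you can get before buried tissue emerges, tolerating some stripes. Finally, locate entorhinal cortex anatomically, since gray and white brightness may have reversed.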